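How can something be present and working, yet give no signal?

Enzyme domains that activate amino acids are often assayed by the movement of radioactive label into ATP. The label gets there only when the reaction reverses. A functional domain can register nothing, probably because it hardly runs backwards, yet show up when its forward product is chemically trapped.

Likewise, antibody staining shows the copper transporter ATP7A in skin cells mainly when it is packed into one compartment, the Golgi. Variants scattered through the cell seem to have vanished, although a Western blot finds normal amounts.

Both tests carry a hidden condition, and failing it looks exactly like absence.

Exercise.

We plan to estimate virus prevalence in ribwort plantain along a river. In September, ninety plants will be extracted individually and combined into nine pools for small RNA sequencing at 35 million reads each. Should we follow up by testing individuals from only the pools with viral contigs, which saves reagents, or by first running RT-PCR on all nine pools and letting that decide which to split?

Solution.

The first option lets a conditional signal decide who gets examined, so anything failing the condition is lost for good. Where the enzyme had to reverse and the transporter had to cluster, the virus has to be processed by host silencing into abundant short RNAs. Infected plants that yield few would enter the table as healthy, pulling prevalence down.

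Choose the second option. A library this deep can lack viral contigs when most of its plants are RT-PCR positive, perhaps because persistent infections provoke little silencing. Yields from similarly infected pools can differ a thousandfold or more, so a rich library cannot show that one infected plant would be seen in another.

RT-PCR, like the trap and the blot, avoids the condition. Apply it to all nine pools for every candidate from the libraries or local records, with positive and negative controls, and sequence the bands. Test all ten plants from each pool that amplifies, and report the positives out of ninety with a binomial interval.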